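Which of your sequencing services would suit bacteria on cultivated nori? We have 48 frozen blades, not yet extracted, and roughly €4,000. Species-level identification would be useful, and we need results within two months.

I'd recommend DNA extraction plus full-length 16S sequencing, preferably PacBio HiFi. Reading the whole gene, about 1,500 bases, gives you the best chance of species names at this budget, although many seaweed bacteria are undescribed and will only resolve to genus. Around €83 per sample and two months are plausible, but availability, price and turnaround need confirming in a written quote.

I would organise the project this way:

1. Request a quote covering extraction, libraries, sequencing, analysis and VAT for 48 blades, two extraction blanks and a mock community. Ask for delivery within six weeks to leave time for repeats.

2. Keep the blades frozen, ideally at −80 °C, and ship them on dry ice. Sample the same region of each and retain some tissue as a backup.

3. Pilot washing the surface bacteria off four to six blades, since grinding and even swabbing release host DNA. Shake thawed tissue in sterile PBS with 1% detergent and enzyme biofilm remover, such as BFR Peroxyvir (two hours, 25 °C, 180 rpm). Clear debris (300 × g, 15 minutes), then spin the supernatant (10,000 × g, 10 minutes, 4 °C). Extract the pellet with a bead-free kit such as GeneJET Genomic, as bead-beating kits can carry over more chloroplast DNA. Add inhibitor removal if only diluted extracts amplify, because nori polysaccharides can block PCR.

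4. Check host carryover and full-length amplification in that pilot against ground pieces, as washing yields less DNA and its benefit varies between seaweeds. Nori chloroplast 16S can consume most of the reads, so you may need a blocking clamp matched to your species, as land plant clamps may not fit.

5. Sequence the full set together, aiming for about 10,000 bacterial reads per blade after host filtering.

If PacBio is too slow or expensive, Nanopore full-length 16S is a good alternative, though less reliable for separating very close relatives. Illumina V3–V4 is usually cheapest and is the better choice if comparing communities at genus level would be enough. I would skip shotgun metagenomics, since host DNA would absorb much of your budget.

If you are tracking a particular pathogen, add targeted qPCR, because even full-length 16S cannot separate some Vibrio species. Red rot and Olpidiopsis disease are caused by oomycetes and need separate assays.

To get started, send the nori species, approximate blade weights, storage history and your deadline with the quote request.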